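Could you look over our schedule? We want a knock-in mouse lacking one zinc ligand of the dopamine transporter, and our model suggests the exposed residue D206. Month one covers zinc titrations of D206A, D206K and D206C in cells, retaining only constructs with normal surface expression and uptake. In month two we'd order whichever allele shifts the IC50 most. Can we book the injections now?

A general transport defect would confound the mouse work, but your first month already screens that out.

What concerns me is choosing the largest effect from a mixture of subtractions and additions. If the native side chain contributes nothing, that rule favours whichever replacement does something new, and you still appear to have a winner.

Your winner could be D206C. It can raise the IC50 severalfold while alanine changes nothing, yet also take high-affinity inhibition from about half to nearly complete. You might breed a supposed ligand-deficient mouse whose native ligands are all intact, and whose transporter is more inhibited at some zinc concentrations.

Put a decision point before the booking. If alanine is silent, treat the contact as doubtful, though not disproved, and don't let a modest cysteine or lysine effect reinstate it. Reports from different labs conflict, so test this in the mouse protein. Add D191 mutants to month one, and compare both residues' distances to the metal in zinc-bound structures, where the evidence favours D191. Titrate from submicromolar to millimolar zinc against wild type and an essential-ligand mutant, fitting both potency and inhibited fraction. Book once loss of inhibition and structure point to the same residue.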